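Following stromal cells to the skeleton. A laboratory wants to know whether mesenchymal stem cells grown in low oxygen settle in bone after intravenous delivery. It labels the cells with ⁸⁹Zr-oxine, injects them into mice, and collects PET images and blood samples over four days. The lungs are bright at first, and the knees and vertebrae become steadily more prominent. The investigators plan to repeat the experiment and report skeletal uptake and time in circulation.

These readings overstate both quantities, because dying cells release zirconium that circulates and lodges in bone. Killed-cell and free-isotope controls can expose this signal but cannot remove it. In the repeat, inject deferoxamine at 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through the final scan. Start early, since deposited zirconium is hard to retrieve. The released metal is largely excreted, while live cells appear to keep their label. Keep an unchelated group to estimate the removable background. With ⁶⁸Ga, substitute deferiprone at 26 mg/kg by gavage.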